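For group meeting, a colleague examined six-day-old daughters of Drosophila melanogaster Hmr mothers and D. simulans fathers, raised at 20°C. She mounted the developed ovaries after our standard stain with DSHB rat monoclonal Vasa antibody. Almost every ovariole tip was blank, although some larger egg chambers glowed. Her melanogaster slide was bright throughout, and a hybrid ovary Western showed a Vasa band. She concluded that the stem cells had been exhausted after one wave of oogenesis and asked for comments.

Blank tips followed by bright chambers can arise when the two parental Vasa proteins appear at different times. In these hybrids, simulans Vasa can be the sole detectable form until after stage 3, when melanogaster Vasa joins it. Her antibody sees only the melanogaster form. An ovariole populated from end to end could thus look exactly like one that has run out of stem cells.

None of her checks separates these explanations. The control slide contains no hybrid cells, the large chambers are past the affected stages, and the Western pools young and old tissue. For now, she can say only that the tips lack detectable melanogaster Vasa.

The essential revision is to restain with an antibody shown to label germaria in each parent species. She could begin with a rabbit polyclonal diluted 1:500 on tissue fixed for 30 minutes in 3.7% formaldehyde, verifying her particular serum on both parents. She should choose laser power and gain on hybrid tips, because settings suited to bright controls could hide the weaker simulans signal.

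She should also include the monoclonal in another channel. Dividing the germaria labeled by the polyclonal alone by all those labeled by the polyclonal estimates how often her first stain failed. That rate has no established value and could be nearly total. Support for the delay is limited, so her own cross needs this check.

Next, she should confirm vacant tips using Traffic jam to identify somatic cells and alpha-spectrin to find round spectrosomes or branched cyst fusomes. Her stem cell claim requires scoring spectrosomes together with niche position.

The revised slide should show occupied germaria as a fraction of all those scored, name the antibody, and disclose that only developed ovaries were mounted. Most germaria may still prove empty, but her first stain cannot tell her which.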